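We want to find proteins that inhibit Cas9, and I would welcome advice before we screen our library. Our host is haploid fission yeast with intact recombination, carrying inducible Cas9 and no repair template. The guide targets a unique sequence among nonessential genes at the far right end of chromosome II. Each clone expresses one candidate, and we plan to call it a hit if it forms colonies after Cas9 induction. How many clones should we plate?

Change the guide first, because nearly every clone could survive without any inhibitor. After a break, a dispensable tip can be lost, and degradation can reach a repeat roughly 20 kb inward that recombines to acquire a new end. Target an internal locus such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Evidence for this rescue is limited, so test both guides without inhibitor, comparing plating with early qPCR across each site, normalized to an uncut locus. Screen only where active Cas9 kills and dead Cas9 does not.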